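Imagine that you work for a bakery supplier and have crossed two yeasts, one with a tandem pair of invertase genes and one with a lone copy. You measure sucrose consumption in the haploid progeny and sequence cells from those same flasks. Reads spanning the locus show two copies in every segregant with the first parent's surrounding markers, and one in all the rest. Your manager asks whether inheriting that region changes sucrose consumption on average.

Run the usual linkage scan, and read off the effect at the invertase region. You regress consumption on parental genotype at each position, account for batch and any major locus elsewhere, and obtain a genome-wide threshold by permutation. Then you give your manager the difference between the two classes with a confidence interval.

Why can we trust markers beside a repeat? They mislead us when repeats expand or collapse, so that offspring with the same ancestry end up with different doses. In that situation, we would have to test measured copies directly within each major-locus background. But recall what came out of your flasks. Every segregant had the count its markers predicted. The parents differ by one copy, the offspring classes differ by one copy, and none of the contrast has been lost. Sorting by copies would produce exactly the same two groups.

So take the result at face value. A peak implicates the region, including any linked variants. A tight interval around zero means its average effect is small, and a broad interval means you need more data.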